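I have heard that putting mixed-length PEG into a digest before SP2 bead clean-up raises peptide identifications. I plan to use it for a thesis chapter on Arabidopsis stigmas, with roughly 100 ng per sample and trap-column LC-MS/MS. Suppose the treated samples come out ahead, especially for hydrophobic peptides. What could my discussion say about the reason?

Most people would first write, "PEG improves recovery because it stops peptides sticking to the beads." That sentence asserts both a mechanism and a location, and your counts would establish neither.

You can be firm about the effect. With nanogram Arabidopsis digests and a trap column, 0.01–0.1% mixed PEG before SP2 gives more identifications and signal than unprocessed digest, whereas plain SP2 loses identifications. Hydrophobic peptides benefit most, which makes reduced adsorption the probable explanation. However, some PEG survives the washes, so it could act in the vial or LC system as well as during clean-up.

To support your own claim, run SP2 with 0, 0.01 and 0.1% PEG alongside unprocessed digest. Match the input and any vial additive, and report identifications, signal and peak widths.

If the outcome is as you suppose, state the gain directly and follow it with: "The preferential benefit to hydrophobic peptides suggests that PEG limits surface adsorption, during clean-up or later in the vial or LC system."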